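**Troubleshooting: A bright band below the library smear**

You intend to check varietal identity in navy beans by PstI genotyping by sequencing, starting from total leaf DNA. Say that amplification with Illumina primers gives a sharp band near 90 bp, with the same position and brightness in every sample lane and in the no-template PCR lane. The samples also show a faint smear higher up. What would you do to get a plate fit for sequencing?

Troubleshoot primer dimer or reagent contamination. In common bean PstI libraries, mitochondrial DNA is a suspect when a band this size depends on adding sample DNA. Yours is just as strong without template, so depleting organelles would not address it.

Repeat the blank with fresh water, master mix and primer dilutions, working away from amplified material. If the band disappears, discard the old reagents. If it remains, lower the primer concentration, use a hot-start polymerase and optimize annealing. Once the blank is clear, reamplify the libraries and continue with your existing extracts.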